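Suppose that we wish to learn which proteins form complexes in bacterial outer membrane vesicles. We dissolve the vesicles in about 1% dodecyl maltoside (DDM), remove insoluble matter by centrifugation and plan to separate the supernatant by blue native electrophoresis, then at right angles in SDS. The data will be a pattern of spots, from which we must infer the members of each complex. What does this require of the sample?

Subunits share a horizontal coordinate because they crossed the first gel together. Anything that spreads a complex along that gel therefore erases the evidence of partnership.

Vesicles contribute abundant lipid, a plausible cause of such spreading. Centrifugation removes only what sediments, while desalting removes only small molecules. Lipid carried in detergent micelles largely escapes both.

We thus need a size boundary between micelles and complexes. DDM micelles are roughly 70 kDa, which points to a 100 kDa ultrafilter. We also need fresh detergent to disperse the lipid and keep proteins soluble.

The procedure follows. To one volume of cold extract, add nine of native buffer containing 0.5% DDM, and concentrate to one volume on regenerated cellulose. A freely passing solute falls to a tenth of its concentration, although lipid-laden micelles may pass less readily. Optionally repeat with 0.1% DDM. Remeasure protein, add Coomassie G-250 at a quarter of the detergent concentration, and load.

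Lipid removal here is inferred, and experience across species is slight. Run unwashed material in parallel, check for lost or dissociated proteins, and wash only as much as sharp spots require.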